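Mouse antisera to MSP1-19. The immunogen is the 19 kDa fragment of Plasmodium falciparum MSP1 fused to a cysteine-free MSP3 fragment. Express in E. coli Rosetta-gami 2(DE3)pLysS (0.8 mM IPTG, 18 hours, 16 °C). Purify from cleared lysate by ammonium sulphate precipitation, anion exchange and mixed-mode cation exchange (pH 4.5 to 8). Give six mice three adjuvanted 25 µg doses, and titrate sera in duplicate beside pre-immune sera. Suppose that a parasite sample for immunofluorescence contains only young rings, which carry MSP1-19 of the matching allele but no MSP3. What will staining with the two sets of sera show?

MSP1-19 consists of two EGF-like domains held by six disulphide bonds, and much of the antibody that recognizes it on the parasite depends on that fold. Since these rings have no MSP3, antibodies to the fusion partner cannot supply a signal, so it is worth asking whether the bacterial product is folded well enough.

For staining to fail, nearly all of the immunogen would have to lack native epitopes, which is unlikely here. Rosetta-gami carries trxB and gor mutations that permit disulphide formation in the cytoplasm, and expression at 16 °C favours folding. The MSP3 fragment has no cysteines to mispair with those of MSP1-19, and the protein is taken from the soluble fraction without denaturation. Solubility does not guarantee that every molecule is correct, but three adjuvanted 25 µg doses provide ample native antigen even if only part of the preparation is. A misfolded fraction might lower the titre without changing a positive result to a negative one.

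The immune sera should therefore stain the young rings. MSP1-19 stays anchored to the merozoite membrane when the rest of MSP1 is shed at invasion, and is carried into the new red cell. In fixed, permeabilized cells, expect fluorescence associated with each small parasite, often outlining it, and fading with serum dilution to endpoints that vary among the six mice. Pre-immune sera at matching dilutions should give only background. The difference indicates antibodies that recognize the parasite's own MSP1-19.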